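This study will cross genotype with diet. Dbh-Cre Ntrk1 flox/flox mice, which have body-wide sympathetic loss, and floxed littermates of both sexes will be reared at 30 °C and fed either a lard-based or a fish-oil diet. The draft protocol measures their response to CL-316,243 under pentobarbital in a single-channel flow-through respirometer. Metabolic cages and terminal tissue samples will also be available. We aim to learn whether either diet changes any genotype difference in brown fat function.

Primary outcome. We will replace the draft measurement with awake calorimetry. Under pentobarbital this line can show a large deficit despite normal brown fat respiration and UCP1, and much of it depends on anesthesia through an unresolved mechanism. A diet effect on that deficit could therefore be mistaken for an effect on brown fat.

Mice will spend 90 minutes acclimating in individual cages at 33 °C before receiving saline and then CL-316,243 at 1 mg/kg. The outcome will be mean drug-induced energy expenditure from 40 to 180 minutes after the saline injection.

Model. ANCOVA will include genotype, sex and body weight, plus diet and its interaction with genotype. Genotypes will be contrasted within each sex, because males may keep a deficit even when awake testing removes most of the gap. Full traces will be examined for slow responses and movement noise.

Interpretation. We will measure depot mass, thermogenic proteins and agonist-stimulated respiration of isolated brown adipocytes. On either diet, we will call a deficit intrinsic to those cells only if they also respond poorly in isolation.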